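Movement tests on young liver flukes are supposed to find drugs that kill them. But a paralysed fluke can keep its membranes intact and its enzymes running for days. Count every still parasite as dead, and the drug gets more credit than it has earned.

Structural biologists meet something similar with filament-forming enzymes. A variant can look properly assembled on a native gel, yet appear mostly as free pairs under the electron microscope, possibly because weakened contacts break during dilution or freezing. Each time, a lenient test has been trusted to answer a stricter question.

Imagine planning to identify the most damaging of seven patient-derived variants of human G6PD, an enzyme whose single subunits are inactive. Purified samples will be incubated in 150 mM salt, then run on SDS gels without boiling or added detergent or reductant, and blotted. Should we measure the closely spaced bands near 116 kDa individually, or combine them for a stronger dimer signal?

Combining them assumes that whatever looks assembled works, which allows broken specimens to pass. A paired enzyme no more proves catalysis than stillness proves death or a gel band proves filaments. The sickest variants could emerge looking best.

Unlike the flukes' stillness, though, this readout can hold its own warning. Normal G6PD separates into roughly 70% monomer. Severe variants with a weakened hold on their structural NADP+ can remain as dysfunctional dimers that lag behind normal ones, probably through altered shape.

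Measure individually, then. Divide the top, middle and bottom dimer intensities each by the lane total, including monomer, and repeat three times beside wild type. Count excess top band against a variant. Because laboratories report mixed results, confirm with an activity assay.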